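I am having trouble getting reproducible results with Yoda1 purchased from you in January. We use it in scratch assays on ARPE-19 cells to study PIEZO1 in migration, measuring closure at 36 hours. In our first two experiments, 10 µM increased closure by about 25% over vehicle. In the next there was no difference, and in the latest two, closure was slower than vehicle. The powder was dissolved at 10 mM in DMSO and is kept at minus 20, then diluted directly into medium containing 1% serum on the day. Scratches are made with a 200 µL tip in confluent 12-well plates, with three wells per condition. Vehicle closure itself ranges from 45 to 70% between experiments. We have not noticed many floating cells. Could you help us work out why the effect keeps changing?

My best bet is that the cultures differ between runs, and the 36-hour endpoint magnifies this. Vehicle closure already varies at least as much as your original effect. Closure over that time combines migration, division and the stress of sustained calcium entry, so the net effect of Yoda1 can change direction.

I would address these causes in order:

- The starting monolayers and wounds probably vary. ARPE-19 cells change with passage and time at confluence, so fix the seeding density, days since confluence and serum lot. Equilibrate overnight in 1% serum, and image the same marked positions from time zero. Silicone inserts help if scratch widths remain uneven.
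- The delivered dose may vary, because Yoda1 readily precipitates in medium. Warm the stock until fully dissolved, make single-use aliquots and mix rapidly into warm medium just before use, keeping DMSO at 0.1% throughout. Check for crystals under the microscope.
- Prolonged 10 µM exposure may slow growth or stress cells without detaching them. Try lower doses, measure area covered at 12 to 16 hours and count nuclei in parallel unscratched wells.

Degraded stock could explain a lost effect, but is a poor explanation for slower closure. The quickest check is a Fluo-4 calcium assay, ideally alongside freshly dissolved powder, where you should see a rise within a minute or two. If only fresh material works, replace the stock. If neither works in cells known to respond, send us the lot number and traces.

If the stock is active, compare vehicle with 1, 3 and 10 µM in three independent runs, imaging at 0, 8, 16 and 36 hours. Late slowing with fewer nuclei points to growth inhibition or toxicity. Early slowing with normal counts may be real, since PIEZO1 activation also slows closure in keratinocytes.

Should closure stay erratic, switch to tracking individual cells by time-lapse. Either way, use PIEZO1 knockdown to confirm that the effect depends on the channel.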